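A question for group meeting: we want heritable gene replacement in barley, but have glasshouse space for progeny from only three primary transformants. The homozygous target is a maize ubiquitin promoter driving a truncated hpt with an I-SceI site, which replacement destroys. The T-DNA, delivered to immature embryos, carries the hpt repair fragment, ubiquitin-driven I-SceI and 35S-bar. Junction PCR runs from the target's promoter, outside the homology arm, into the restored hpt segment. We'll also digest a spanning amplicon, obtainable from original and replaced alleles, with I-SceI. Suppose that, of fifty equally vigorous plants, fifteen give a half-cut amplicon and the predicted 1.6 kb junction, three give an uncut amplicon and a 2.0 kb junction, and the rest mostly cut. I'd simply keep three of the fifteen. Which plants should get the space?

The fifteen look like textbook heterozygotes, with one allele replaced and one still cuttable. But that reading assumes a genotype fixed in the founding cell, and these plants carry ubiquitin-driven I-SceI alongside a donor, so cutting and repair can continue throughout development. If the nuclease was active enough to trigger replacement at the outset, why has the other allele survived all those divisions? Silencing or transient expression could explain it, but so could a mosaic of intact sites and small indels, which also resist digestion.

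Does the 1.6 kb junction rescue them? Only if it must come from the target and from cells that make gametes. The primer lies outside the homology arm, but it sits in a ubiquitin promoter, and the T-DNA carries one too. Donor that recombined with itself or another copy could join that promoter to hpt and integrate anywhere. A few recombinant leaf cells could also give the band. Neither half of the attractive pattern therefore establishes heritable replacement.

The other three have no detectable cuttable target, which suggests that the nuclease acted early and strongly enough to alter both alleles. Any replacement made then should run through the plant, including its germline. Their extra 0.4 kb need not disqualify them, since homologous recombination at one end and end joining at the other could produce it. They could still carry two indels and a rearranged donor elsewhere, so resistance improves the odds without proving targeting.

I would give the space to the three with the uncut amplicon and 2.0 kb junction. I would sequence both ends of each event into flanks absent from the T-DNA, and genotype about twelve selfed offspring per plant for individuals that keep the junction but lack the unreplaced allele. I am moderately confident that these are the better bets for inheritance, and much less sure that the replacement will be clean.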